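To find out how the gut responds to an immune stimulus, you can culture pieces of mouse intestine overnight and extract their RNA. But the villi, the fingers of the lining, drop off into the medium and can take the entire detectable response with them. Lift out the tissue alone, and you get plenty of RNA showing no change.

What carries over to other fields is that moving a sample also sorts it. You can measure the part that arrives perfectly well and still be wrong about the whole.

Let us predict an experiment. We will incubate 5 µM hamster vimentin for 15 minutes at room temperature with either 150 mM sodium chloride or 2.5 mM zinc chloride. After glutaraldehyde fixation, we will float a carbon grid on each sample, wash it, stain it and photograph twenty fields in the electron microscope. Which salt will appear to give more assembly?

Here again we lift something solid out of a liquid and examine only what comes along. The grid stands in for the piece of intestine, and the abandoned drop for the medium. Any product with a weak grip will be undercounted.

The analogy can't tell you which product that is, so here are the facts. Sodium chloride gives clear 10 nm filaments, while zinc gives occasional ragged fragments and seems the loser. Yet zinc makes bundles vastly larger than single filaments. They are probably our shed villi, although where they go has not been established.

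To see them, run the reaction on the slide you will image. Combine 5 µL each of 10 µM vimentin and 5 mM zinc chloride, lower a coverslip, and keep it wet for 15 minutes. Without washing, scan broadly by differential interference contrast, and use FITC-labelled vimentin to verify the fibres by fluorescence. Go on using grids for the sodium chloride filaments.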